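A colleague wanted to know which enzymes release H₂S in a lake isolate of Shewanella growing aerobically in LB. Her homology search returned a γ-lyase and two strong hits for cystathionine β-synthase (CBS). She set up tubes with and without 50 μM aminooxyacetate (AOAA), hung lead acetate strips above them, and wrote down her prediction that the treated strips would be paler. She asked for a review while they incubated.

Most people would match inhibitor to target as she did, but darker strips are likelier. Bacterial CBS hits are often the cysteine synthases CysK and CysM, which consume sulfide, even in LB. AOAA attacks their pyridoxal phosphate cofactor, so more sulfide escapes while the γ-lyase keeps working. She should check the hits' annotated reactions, keep control strips unsaturated, and normalize to cell density. The evidence comes from one species and CysK inhibition is inferred, so she should test whether deleting cysK raises H₂S and complementation reverses the rise.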